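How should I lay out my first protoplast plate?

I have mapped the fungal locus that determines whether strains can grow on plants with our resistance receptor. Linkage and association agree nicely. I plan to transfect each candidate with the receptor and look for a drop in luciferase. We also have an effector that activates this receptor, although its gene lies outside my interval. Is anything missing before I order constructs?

Accepted answer: Yes, you need wells containing the receptor, that effector and each candidate together. Order alleles from colonising strains as well as blocked ones.

Your two maps agree about where strains differ, but that need not be where the recognised protein is encoded. Every strain could make your effector, while the successful ones also make something that suppresses the response. Your planned pairs would all read as negative in that case.

Keep those pairs, since death with only the blocked strain's allele would show ordinary recognition. Add receptor alone (B), receptor with effector (D), and the three-construct wells (S). Use host protoplasts, equal effector doses and neutral filler DNA, and repeat the mixtures without receptor to spot toxicity or reporter artefacts.

Provided D falls well below B, work out (S − D)/(B − D) for each batch. Zero means no protection and one means full protection. You want a gene whose colonising allele alone gives some protection, with neither allele moving the baseline.

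How often suppressors explain such loci is unclear, so let your first plate test both possibilities.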